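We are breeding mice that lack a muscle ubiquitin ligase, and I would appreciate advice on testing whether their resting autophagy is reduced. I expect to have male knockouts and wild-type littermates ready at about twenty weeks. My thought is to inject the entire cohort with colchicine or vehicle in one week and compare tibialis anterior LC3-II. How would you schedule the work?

Put a small run of fed wild types ahead of the main cohort. Colchicine will probably raise their LC3-II, but some labs see this and others don't. Without that rise, your entire cohort could yield an apparent tie with no flux measured.

1. Administer vehicle or 0.4 mg/kg colchicine intraperitoneally each day for two days. Never escalate to get a signal, as 0.6 mg/kg can cause deaths.
2. Blot with a loading control and a proven LC3-II-containing lysate. If that lysate is negative, sort out the blot.
3. If colchicine clearly beats vehicle, run the cohort fed.
4. If it doesn't, audit drug delivery, sensitivity and replication. If you find no fault, report resting flux as unresolved and add groups fasted during dosing, which brings out accumulation in this muscle in males of this age. Expect substantial weight loss, and arrange ethical approval, free water, close observation and humane endpoints. Minimize the fast, piloting anything under two days.
5. Subtract matched vehicle values for each genotype and diet, compare within diets, and present fasted data as induced flux.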